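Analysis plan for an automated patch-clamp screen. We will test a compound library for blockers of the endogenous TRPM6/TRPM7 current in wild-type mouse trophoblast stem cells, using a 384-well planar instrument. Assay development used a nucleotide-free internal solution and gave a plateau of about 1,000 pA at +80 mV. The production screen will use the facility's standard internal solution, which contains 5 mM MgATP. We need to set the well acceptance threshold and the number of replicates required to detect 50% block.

Thresholds and replication will be based on the current in the production solution, which we expect to be about 300 pA. Carrying over 1,000 pA would overstate the signal roughly threefold. Although overexpressed TRPM6/TRPM7 heteromers are reported to be insensitive to MgATP, native TRPM6 only raises the IC50 from about 1.5 to 3.2 mM, and a planar chip exposes the cytosol to MgATP just as a pipette does.

1. We will predict the plateau as I = I0 / (1 + ([MgATP]/3.2)^1.8), with concentration in mM and I0 the nucleotide-free amplitude. Assuming complete block at saturation, this gives about 900 pA at 1 mM, 700 pA at 2 mM and 300 pA at 5 mM.

2. We will request 1 mM MgATP, because a blocker screen does not need to mimic the cytosol. Half block would then remove about 450 pA, compared with 150 pA in the standard solution.

3. Calculated free Mg2+ will be matched across solutions. It inhibits separately, with an IC50 of about 0.6–0.7 mM, and matching it will not prevent inhibition by MgATP.

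4. Pilot runs will interleave 0, 1 and 5 mM MgATP. We will read outward current at +80 mV once fully developed, starting with 400 seconds and checking that timing on the chip. The predictions come from a fitted curve and may shift with free Mg2+, so if the ratios disagree we will titrate MgATP and fit our own parameters.

5. We will confirm outward rectification and include wells with high internal Mg2+, which should suppress the current and reveal the background.

6. The acceptance threshold and replicate count will be calculated from the amplitude and variance in the chosen solution. Leak and noise take a larger share of a small current, so the development data would overstate power, especially if we must keep 5 mM.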